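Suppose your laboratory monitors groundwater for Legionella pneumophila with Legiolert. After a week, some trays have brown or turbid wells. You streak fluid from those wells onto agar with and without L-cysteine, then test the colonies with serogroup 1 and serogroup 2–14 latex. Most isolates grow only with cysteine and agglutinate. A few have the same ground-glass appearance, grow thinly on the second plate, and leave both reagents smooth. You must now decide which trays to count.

Most of us would first subculture to exclude nutrient carryover, see growth again, and reject those few trays. But some environmental L. pneumophila keep growing slowly and sparsely without cysteine, and those same isolates can miss both latex reagents. Your two tests can be wrong together.

So when the colonies look typical, write "presumptive L. pneumophila, identification pending," and ask for the species. Spin 1 mL of well fluid at 13,000 × g for two minutes, resuspend in 200 µL of water, and heat at 95°C for ten minutes. Put 1 µL into a 10 µL qPCR for the mip gene. Alternatively, run a colony in duplicate by MALDI-MS, requiring at least one score above 2.00.

Identification by either method confirms the tray. If neither is available, it stays presumptive. Call it false only when the other positive wells, including those in dilution trays, also fail species testing.

We do not know how widespread these strains are, and the pattern alone proves nothing, so identify each one you meet.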